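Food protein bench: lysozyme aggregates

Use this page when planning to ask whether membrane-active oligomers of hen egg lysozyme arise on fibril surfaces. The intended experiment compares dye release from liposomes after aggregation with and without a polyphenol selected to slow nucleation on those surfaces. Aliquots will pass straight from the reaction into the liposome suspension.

1. Briefly incubate halves of an untreated midpoint sample with working-dose polyphenol or buffer. The inhibitor BRICHOS R221E silences preformed, strongly permeabilising Aβ42 oligomers in vesicle assays, and similar behaviour here would mimic blocked formation.
2. Assay both beside polyphenol alone, which reveals its own effects.
3. If leakage holds, confirm the route by seeding, which favours fibril-derived products.
4. If leakage falls, this compound cannot establish origin. Assign one only when seeding, an unrelated inhibitor and kinetic fits allowing fibril-free formation agree.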